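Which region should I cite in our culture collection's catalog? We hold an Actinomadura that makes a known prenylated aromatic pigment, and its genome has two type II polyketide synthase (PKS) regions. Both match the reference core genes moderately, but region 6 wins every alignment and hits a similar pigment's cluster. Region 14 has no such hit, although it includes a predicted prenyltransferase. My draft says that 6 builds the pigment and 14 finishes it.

Start by suspecting that 14 does both jobs. A true producer can lose all those alignments and lack that database hit, because core similarity follows lineage more than final structure. Run tblastn with characterized aromatic prenyltransferases across your genome. If the only convincing hit sits in 14, alongside an intact ketosynthase, chain length factor and acyl carrier protein, list 14 as the putative source of the whole pigment. Labs report mixed outcomes with this approach, so confirm that deleting its ketosynthase removes the pigment and that restoring the gene rescues production.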